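I could easily misread a flat questionnaire average as showing that a rubber hand's sidedness hardly matters. When it is brushed alongside a visible real hand, a wrong-sided model feels less like one's own, yet touch is still felt on both. Averaging the two ratings lets the steady answer mask the changed one.

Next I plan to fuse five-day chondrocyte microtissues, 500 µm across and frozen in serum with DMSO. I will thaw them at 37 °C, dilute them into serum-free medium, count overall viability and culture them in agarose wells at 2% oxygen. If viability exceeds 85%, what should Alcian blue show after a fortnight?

My count also merges unlike parts, so a large change in one will look slight. The interior corresponds to touch, and the surface to ownership. Losing the entire outer 10 µm would still leave 88% alive, and I would pass a batch whose joining faces were dead.

Direct dilution can kill those cells, presumably through the sudden fall in protein osmotic pressure. I should expect persistent, glycosaminoglycan-poor seams and weaker staining than in unfrozen tissue. Instead, I will wash each 1 mL vial in 10 mL of warm, DMSO-free medium with 90% serum, soak for five minutes each in 50% and 10% serum, and only then go serum-free.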